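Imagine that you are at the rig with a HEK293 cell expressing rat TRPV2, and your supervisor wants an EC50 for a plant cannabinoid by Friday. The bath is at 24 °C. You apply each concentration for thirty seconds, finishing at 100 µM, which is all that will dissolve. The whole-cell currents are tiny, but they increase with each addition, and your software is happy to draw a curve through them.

That curve partly measures how long you waited. Even sensitized channels can take many minutes to settle with a weak agonist at room temperature, so you must fix both size and speed. For size, heat the cell once, without agonist, to about 60 °C. For speed, keep it afterward at 42 °C, below the heat threshold. Take your baseline there, let every concentration reach a plateau, and fit the baseline-subtracted currents with the Hill equation. Call the EC50 apparent, and inspect each trace, because this recipe has had little testing.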